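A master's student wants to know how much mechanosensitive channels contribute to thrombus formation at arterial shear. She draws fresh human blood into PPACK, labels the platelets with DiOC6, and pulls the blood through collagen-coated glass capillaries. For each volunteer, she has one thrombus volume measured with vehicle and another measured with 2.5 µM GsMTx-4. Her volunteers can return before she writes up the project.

**Why might her paired volumes give the wrong answer?**

GsMTx-4 at 2.5 µM removes roughly 40% of the platelet calcium response through P2X1, a channel opened by ATP. In whole blood, ectonucleotidases keep P2X1 responsive, and it helps thrombi grow. Some of the volume she would credit to mechanosensitive channels may therefore reflect weakened ATP signalling. She needs to measure the peptide's effect when P2X1 is already fully blocked.

**What should she do when the volunteers return?**

She should first show that the P2X1 antagonist NF449, at 1 µM, eliminates the calcium rise evoked by 10 µM α,β-methylene ATP. This requires washed platelets loaded with Fura-2, external calcium, and 0.32 U/mL apyrase to stop desensitisation. Her GsMTx-4 dose should go through the same test.

Each blood sample is then split four ways with matched solvent: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and the combination (NG). A 30-second preincubation with GsMTx-4 suffices. The decisive comparison is NG against N. For every volunteer, 100 × (1 − NG/N) gives the percentage of volume lost under P2X1 blockade, while 100 × (N − NG)/C expresses that loss relative to untreated blood. She should give both and name their denominators.

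**How should she check and interpret the outcome?**

An NG volume below N indicates a P2X1-independent, GsMTx-4-sensitive component, although calling it Piezo1 would take genetic evidence. Equal N and C volumes should prompt a check for desensitisation or inactive NF449. She should also confirm that GsMTx-4 spares collagen-induced aggregation in a stirred suspension, as expected of a shear-dependent effect. Finally, subtracting her new estimate from the old one will not isolate off-target action, since the pathways may overlap and the starting volumes differ.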